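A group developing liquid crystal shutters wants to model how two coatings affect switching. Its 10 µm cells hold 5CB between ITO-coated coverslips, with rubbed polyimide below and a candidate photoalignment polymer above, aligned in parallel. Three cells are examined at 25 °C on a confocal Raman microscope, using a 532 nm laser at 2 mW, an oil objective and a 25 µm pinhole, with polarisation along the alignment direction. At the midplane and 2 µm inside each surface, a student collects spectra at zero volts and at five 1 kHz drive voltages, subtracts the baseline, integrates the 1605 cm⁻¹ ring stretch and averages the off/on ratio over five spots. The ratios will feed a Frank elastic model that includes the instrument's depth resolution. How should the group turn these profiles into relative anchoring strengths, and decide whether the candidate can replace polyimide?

The Raman ratio should report director tilt well, since the ring stretch is strong and weakens as the molecules turn away from the polarisation. Taking a ratio cancels fixed collection losses, and the 1 kHz drive limits ionic screening. Heating at 2 mW is probably small. Green light could disturb an azo-based coating, but that depends on chemistry not specified here.

The harder question is whether different anchoring strengths would produce distinguishable profiles. Finite anchoring acts roughly like moving the wall outward by the extrapolation length, K/W. With K near 6 pN, a strong surface at 10⁻³ J/m² gives 6 nm, and one ten times weaker gives 60 nm. That tenfold difference therefore resembles a displacement of about 50 nm, observed 2 µm away through a focal volume around a micrometre deep. Raising the voltage helps little, because the distortion retreats towards the walls and the sampled positions saturate.

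Errors in locating the surfaces are likely to exceed that displacement. Moreover, the index seen by the light falls from about 1.7 towards 1.53 on switching, which can move the deeper focus by several hundred nanometres or more. The two coatings lie at different optical depths, so this creates an asymmetry that mimics unequal anchoring, as could unequal pretilt. Including depth resolution in the model accounts for blur but not these biases, and averaging spots will not remove them. A fit could thus return confident but spurious strengths. Only very weak anchoring, around 10⁻⁵ J/m² or below, is likely to stand out, and matching profiles would not establish equivalence.

The group should therefore use the profiles only to check bulk reorientation. Polar anchoring should come from high-field retardation against voltage in separate, symmetric cells of each coating, with measured gap and pretilt. The candidate should replace polyimide only if those cells also meet the shutter's switching-time and contrast requirements after cycling under its working illumination.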